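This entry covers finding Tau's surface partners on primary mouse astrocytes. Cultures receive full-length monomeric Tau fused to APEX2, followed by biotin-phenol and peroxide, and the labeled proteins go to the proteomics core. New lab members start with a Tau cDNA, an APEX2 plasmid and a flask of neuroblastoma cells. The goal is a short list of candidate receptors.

1. Place APEX2 at Tau's C-terminus. At the N-terminus it can erase binding despite intact heparin-binding repeats, probably by shielding another binding region.
2. Also purify the reverse fusion and APEX2 alone, because the evidence is narrow and needs confirming locally.
3. Titrate all three around 200 nM on neuroblastoma cells for 30 minutes at 4 °C without serum, wash cold, and immunoblot. This spares astrocytes.
4. Subtract the enzyme-only signal, and label with a fusion only if the remainder grows with dose. A blocked probe mimics a missing receptor.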